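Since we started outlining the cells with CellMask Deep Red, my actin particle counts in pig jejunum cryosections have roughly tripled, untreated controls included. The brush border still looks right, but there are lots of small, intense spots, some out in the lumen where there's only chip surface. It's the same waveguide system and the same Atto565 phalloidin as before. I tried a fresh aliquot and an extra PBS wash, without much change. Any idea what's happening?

Most likely you're counting a co-staining artefact. Combining phalloidin with CellMask can leave dense spots of actin label on the waveguide, where excitation is strongest. The mechanism is unclear, but Atto647N phalloidin does it too, so swapping conjugates is unlikely to help.

Put adjacent sections on separate chips, one with phalloidin and one with CellMask, and stain nuclei on both as landmarks. Count on the phalloidin chip. Don't rely on blocking or changing the staining order. If you need outlines in the same section, use an E-cadherin antibody at 488 nm.

To confirm, compare phalloidin alone, CellMask alone and the combination at your actin settings. Spots only with the combination implicate the pairing. Otherwise, consider:

1. Bleed-through from aggregates, if CellMask alone is spotty from the outset. Image sequentially with a bandpass near 600/40. Dilute CellMask just before use, try three to five times less, and spin it at about 15,000 g for 10 minutes.
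2. Conversion to a bluer emitter, if those spots appear only after red exposure. Acquire actin first.
3. The phalloidin, buffer or chip, if phalloidin alone is spotty.

Your brush border images remain interpretable if you exclude the spots as probable artefacts. Don't pool counts from before and after the change, since masking the lumen leaves false spots within the tissue.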